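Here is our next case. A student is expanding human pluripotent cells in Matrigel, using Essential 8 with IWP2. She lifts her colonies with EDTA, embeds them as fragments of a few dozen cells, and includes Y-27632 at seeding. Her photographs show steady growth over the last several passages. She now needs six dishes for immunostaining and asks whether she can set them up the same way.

Yes, she can. Some of you will have heard "Matrigel" and "Essential 8" and reached for the albumin, so let's recall when that is called for. It is when fully dissociated cells lie far apart in the gel, in a medium with no albumin. Y-27632 by itself leaves many of those cells to die, and pairing it with 1% albumin can help about as much as CloneR does. Labs disagree about that effect, so you would try it side by side on your own cells.

But what is she embedding? Fragments. Her cells go in still attached to their neighbours, and they are growing well. She has no reason to change her recipe.

Let's walk through her day. She makes up 20 millilitres of complete Essential 8 with 10 micromolar Y-27632 and 2 micromolar IWP2. The IWP2 is there to hold back mesodermal differentiation. She releases the colonies as she always does, pipetting gently so that the pieces stay intact, and divides them at her usual split ratio.

For each dish, she takes 100 microlitres of suspension, mixes in 100 microlitres of cold Matrigel, and plates it. She gives it thirty to sixty minutes at 37 degrees to solidify, then adds three millilitres of medium. She feeds as normal, leaves IWP2 in throughout, and handles the Y-27632 just as she did in earlier passages. After four to six days, she fixes the dishes for staining and passages any stock she wants to keep.

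What should she look for? She wants OCT4, SOX2, NANOG and OTX2 on, and TBXT off, and she can use Ezrin to outline the lumens. She won't call these colonies clones, since each began as many cells. But she wanted material to stain, and her ordinary routine will supply it.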